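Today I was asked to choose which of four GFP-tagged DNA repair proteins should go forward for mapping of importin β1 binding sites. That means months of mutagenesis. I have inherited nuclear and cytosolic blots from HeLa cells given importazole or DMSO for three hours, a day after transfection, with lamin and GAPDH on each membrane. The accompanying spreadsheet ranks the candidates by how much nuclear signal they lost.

My choice depends on whether that ranking reflects transport. Importazole can pull down total levels of plasmid-expressed proteins even in three hours, so the top candidate might just be the one whose abundance fell furthest. Level lamin and GAPDH bands don't reassure me, since those proteins are too long-lived to respond much.

Above all, I need a measure of the general decline. I'll rerun the candidates beside a GFP fusion that stays outside the nucleus, using the same promoter and treating everything with both drug and DMSO. Free GFP won't serve because it diffuses in. The fusion's cytosolic drop will be my benchmark, and its nuclear trace will be my background.

I'll also blot some lysate before fractionating. The evidence for this decline is narrow, other labs see different things, and the drug could alter each protein's turnover differently. I need to see whether totals fall here and whether my benchmark moves with each candidate. If they collapse, I'll assess viability and use less drug or less time.

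Once both markers show clean fractions, I'll take N as nuclear GFP over lamin and C as cytosolic GFP over GAPDH. For each of at least three independent runs, I'll work out R = (N_drug / N_DMSO) / (C_drug / C_DMSO).

That could reorder the list. A hypothetical protein keeping 40% in both fractions gives R = 1. One keeping 54% in the nucleus and 90% in the cytosol gives 0.6 and is the better prospect, although its cytosolic band never rose.

I'll shortlist only candidates whose nuclear loss beats the general decline, with R reliably under one and no matching nuclear loss in the control. Anything near background stays unresolved. Then I'll try co-immunoprecipitation with importin β1 before ordering primers, and later image the mutants that bind weakly.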